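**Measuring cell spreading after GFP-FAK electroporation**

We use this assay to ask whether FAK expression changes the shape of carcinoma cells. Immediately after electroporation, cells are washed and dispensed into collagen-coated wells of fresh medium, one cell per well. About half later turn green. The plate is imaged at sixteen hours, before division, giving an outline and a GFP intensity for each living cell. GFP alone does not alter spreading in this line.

Negative cells can mislead as controls, even reversing an apparent effect, when they share junctions, matrix or medium with expressing cells. Here each cell has been alone since before expression began, so the ordinary comparison holds.

1. Classify cells with one GFP threshold, so that all wells are judged alike.
2. Compare the area and circularity of positive and negative cells directly, because the negatives have had no expressing neighbors.
3. Summarize the difference for each independent electroporation, since that is the unit of replication.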